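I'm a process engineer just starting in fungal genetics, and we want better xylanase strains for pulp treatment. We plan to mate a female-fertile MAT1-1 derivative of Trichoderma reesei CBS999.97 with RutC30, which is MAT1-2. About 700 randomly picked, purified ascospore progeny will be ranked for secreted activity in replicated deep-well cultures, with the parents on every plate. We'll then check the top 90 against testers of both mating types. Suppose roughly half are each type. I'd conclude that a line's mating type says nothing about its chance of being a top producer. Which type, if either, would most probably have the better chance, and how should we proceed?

An even split among the winners means equal chances only if the 700 lines were also evenly split. Meiosis gives one to one, but I would be sampling spores that survived, germinated and grew well enough to purify. Random picking cannot restore those that didn't.

Could the losses be large enough to matter? RutC30 is heavily mutagenized and carries chromosome rearrangements, and its partner comes from a different wild isolate. In a cross heterozygous for a translocation, up to about half the spores can be chromosomally unbalanced. Losses alone need not skew mating type, but any linked difference in survival or growth would. I would expect that selection to act more often against the mutagenized parent's chromosomes, leaving MAT1-2 in the minority. That direction is an inference, and I don't know the size.

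Suppose the recovered pool were two to one in favour of MAT1-1. Then 45 winners from about 467 lines is a 10 percent chance, against 19 percent for 45 from 233. A perfectly even top group would conceal a twofold advantage. It would also make biological sense, since MAT1-2 marks DNA from the high-secreting parent, without having to cause high secretion itself.

Other worries look smaller. Replication and parents on each plate deal with much of the assay noise, and purification limits mixed cultures. Sampling error on 90 lines is about ten percentage points either way, which blurs modest differences, but the missing starting ratio is the greater problem.

My expectation is that MAT1-2 has the better chance, held with only moderate confidence, and the proposed result would not establish independence. I would run the screen as planned, but determine mating type by PCR for all 700, or a random 200 or so, and compare the fraction of each type reaching the top 90. Production strains should still be chosen on measured xylanase activity.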